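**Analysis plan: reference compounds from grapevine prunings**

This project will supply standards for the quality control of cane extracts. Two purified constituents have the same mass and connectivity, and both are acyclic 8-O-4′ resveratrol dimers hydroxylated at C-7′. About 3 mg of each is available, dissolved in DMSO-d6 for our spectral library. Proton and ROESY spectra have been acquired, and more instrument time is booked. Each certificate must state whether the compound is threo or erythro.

The solvent is DMSO-d6, in which both diastereomers of this class show an H-7′/H-8′ coupling just above 6 Hz. The familiar ranges of 7–9 Hz for threo and 3–4 Hz for erythro derive mainly from neolignans in chloroform and could lead us to certify both as threo. ROE correlations are equally uninformative. Rotation about the C-7′–C-8′ bond is the probable, though unproven, reason, and both failures extend to 7′-ethers. We will therefore base the certificates on carbon shifts.

1. We will acquire both carbon spectra at the same temperature and similar concentration, with identical referencing and enough resolution to distinguish a few tenths of a ppm.

2. We will identify C-7′ and C-8′ by HSQC and HMBC, since their order depends on the C-7′ substituent.

3. We will provisionally designate as threo the compound with both carbons further downfield, typically by 0.5–1 ppm. This is the deciding comparison. Guide values for C-7′ and C-8′ are 76.1 and 84.0–84.1 ppm for threo, against 75.6–75.7 and 83.1–83.7 ppm for erythro.

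4. We will recover both samples, remove the DMSO and record proton spectra in acetone-d6. The coupling will be taken from the H-8′ doublet, because the hydroxyl can split H-7′ by a further 4.5–5 Hz. We expect about 7 Hz for threo and a little under 6 Hz for erythro.

5. We will accept the assignment if the larger acetone coupling belongs to the compound with the downfield carbons. If it does not, or only one isomer gives usable data, the certificates will say that the assignment is tentative.

6. We will consult published shifts only for the same substituent and solvent. Acetone can move the erythro carbons beyond the threo positions in DMSO and so reverse a conclusion.

The certificates will claim relative configuration only. They will note that the criteria rest on NMR precedent without crystallographic proof, and that the acetone check has had little testing.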